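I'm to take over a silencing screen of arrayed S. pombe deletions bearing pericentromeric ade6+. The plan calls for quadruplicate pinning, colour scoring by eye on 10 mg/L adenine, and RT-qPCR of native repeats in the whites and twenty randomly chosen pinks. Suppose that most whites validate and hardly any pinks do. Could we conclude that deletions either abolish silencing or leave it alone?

That would be a claim about a whole population, drawn from a sample selected by an indirect sign. If the sign, when weak, mostly reflects other things, real intermediate cases get diluted, and a small sample can make them look nonexistent.

Here the sign is pinkness, and the diluting strains are probably deletions that affect only pigmentation. I don't know that mechanism for certain, but known silencing genes are scarce among pinks. Twenty picks could easily contain very few, and we'd declare silencing all-or-none while mild mutants sat untested in the array. I could only conclude that pinkness had been a poor guide.

To look properly, I need a shortlist based on growth without adenine. From the little evidence there is, strong defects are caught similarly by both methods, while middling growth gives about four times the concentration of known genes that middling colour does.

I'll use PMG with no adenine at 32°C, waiting about five days for sir2Δ to pull away from wild type. Of four size classes, I'll leave the wild-type and barely larger ones, after checking that known genes aren't falling among the barely larger. Every strong or intermediate grower goes to RT-qPCR, and colour gets no vote.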